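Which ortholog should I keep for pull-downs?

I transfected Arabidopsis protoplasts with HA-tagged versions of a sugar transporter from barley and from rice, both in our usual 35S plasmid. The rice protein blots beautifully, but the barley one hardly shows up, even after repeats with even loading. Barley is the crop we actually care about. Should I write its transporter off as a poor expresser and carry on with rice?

Writing it off now could cost you a usable protein and blame it for a limitation of the construct. A backbone can hold back one coding sequence much more than its ortholog, and every repeat in that backbone will reproduce the effect.

First, put both genes into another plant vector whose 5′ untranslated region differs. Check the actual sequence between promoter and start codon, and leave the HA tags and immediate start codon context alone. Rice must move too, because a vector might simply boost both.

Transfect the four constructs together, with two DNA preps each, and use lysate dilutions to check that the bands are quantifiable. For each vector, divide the loading-normalized barley signal by the rice signal, then compare those ratios across experiments.

If the ratio climbs toward one, keep barley and use the new vector. If it stays low, an intrinsic cause is more believable, and mRNA and turnover deserve a look. The evidence for this effect is thin and comes from cultured cell blots, so let your own protoplasts settle it.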